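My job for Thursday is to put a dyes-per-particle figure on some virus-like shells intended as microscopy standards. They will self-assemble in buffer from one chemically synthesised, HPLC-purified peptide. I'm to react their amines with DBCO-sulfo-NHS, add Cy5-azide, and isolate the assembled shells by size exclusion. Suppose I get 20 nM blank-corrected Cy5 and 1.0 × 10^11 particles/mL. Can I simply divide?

What I need to know is whether the particles holding the dye are the ones I mean to describe. That goes wrong with Gag VLPs harvested from cultured human cells: extracellular vesicles come through the purification and, though a minority, collect most of the label from this same chemistry. The bulk average then says little about the VLPs.

My shells start as a single synthetic peptide in buffer. No cells or culture medium are involved at any stage, so there is no source of vesicles. The size-exclusion step takes away free dye and loose peptide, leaving the shells as the thing I am both counting and reading. Simple division is right.

For the arithmetic, 20 nM is 2.0 × 10^-11 mol/mL. Multiplying by Avogadro's number gives about 1.2 × 10^13 dye molecules/mL, and dividing by 1.0 × 10^11 particles/mL gives 120. With those readings, I'll write "mean of 120 Cy5 per shell" on the stock and pass it to the microscopists.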